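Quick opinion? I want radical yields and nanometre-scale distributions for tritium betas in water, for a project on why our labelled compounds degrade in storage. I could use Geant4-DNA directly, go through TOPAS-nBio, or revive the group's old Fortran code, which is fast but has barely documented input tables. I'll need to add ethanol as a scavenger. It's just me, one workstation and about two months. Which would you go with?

I'd go with TOPAS-nBio. It gives you Geant4-DNA physics and chemistry through parameter files, and its independent reaction times method suits one workstation. Use Geant4-DNA directly only if you're comfortable in C++ and need unusual scoring. Auditing the Fortran tables could consume both months.

First reproduce the fast-electron hydroxyl yield, about 2.5 per 100 eV at 1 µs. Then sample the full tritium spectrum and add ethanol as a first-order scavenger, using 1.9 × 10⁹ M⁻¹ s⁻¹ times its concentration for hydroxyl. Small step-by-step runs will give you spatial snapshots.

Ethanol radicals can still attack your compounds, so feed the escape yields into a simple kinetics model, including oxygen, for storage timescales. If your stocks are frozen or mostly ethanol, liquid water simulations won't transfer, and I'd prioritise HPLC stability tests.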